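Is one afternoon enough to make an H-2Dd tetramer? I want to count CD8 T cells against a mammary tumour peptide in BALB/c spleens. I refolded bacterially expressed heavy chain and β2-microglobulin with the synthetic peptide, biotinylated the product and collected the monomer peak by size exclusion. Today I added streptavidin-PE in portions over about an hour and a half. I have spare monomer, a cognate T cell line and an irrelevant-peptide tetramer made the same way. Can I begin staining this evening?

**Best answer:** Yes, go ahead with an ordinary titration.

The time to worry about a same-day H-2Dd reagent is when it starts as empty molecules held by the chaperone TAPBPR. Peptide displaces that chaperone slowly, so those tetramers need overnight loading and a gel to show that it has left. You refolded your heavy chain around the peptide you want to study. The groove was filled during folding, and there is no chaperone to displace, so an extra night with peptide would accomplish nothing useful.

1. Confirm biotinylation, if you have not already, by mixing spare monomer with excess streptavidin and running it unboiled on SDS-PAGE. Most of the heavy chain should shift upwards.
2. Check that you used at least four monomers per streptavidin. Add free biotin to occupy any remaining sites.
3. Spin the tetramer for a few minutes in a cold microcentrifuge and pipette from the top, because aggregates cause background.
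4. Stain equal numbers of cells from your cognate line with a dilution series, keeping volume, time and temperature constant. Run the irrelevant tetramer at matching concentrations.
5. Add a viability dye and your surface antibodies, wash and acquire. Some anti-CD8 clones alter tetramer binding, so use the same clone throughout.
6. Choose the lowest concentration that gives nearly maximal cognate staining with little signal from the control.
7. Stain the spleen cells at that concentration. Gate on live, single CD8 T cells, and set the positive boundary using the irrelevant tetramer and, if available, a naive spleen.
8. Report positive cells as a fraction of CD8 T cells, with the background alongside.

Keep the remaining tetramer at 4 °C in the dark, and do not freeze the PE conjugate.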